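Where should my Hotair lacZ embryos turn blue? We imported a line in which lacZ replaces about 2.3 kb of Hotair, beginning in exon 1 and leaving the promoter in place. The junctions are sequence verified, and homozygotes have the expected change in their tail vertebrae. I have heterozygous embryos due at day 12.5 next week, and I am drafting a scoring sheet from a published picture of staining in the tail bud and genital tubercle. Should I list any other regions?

Add "no specific staining" to your sheet, and expect that outcome. Your breakpoints match the near-complete Hotair replacement, which produces the vertebral phenotype but fails as a reporter despite its intact promoter. The tail bud and genital tubercle pattern belongs to a smaller replacement starting in exon 2, so check which allele your picture shows. This failure is documented only at Hotair. Confirm it by staining about five heterozygotes beside wild types and a proven lacZ line. Keep your mice for phenotyping, and map expression by in situ hybridization or with the exon 2 allele.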